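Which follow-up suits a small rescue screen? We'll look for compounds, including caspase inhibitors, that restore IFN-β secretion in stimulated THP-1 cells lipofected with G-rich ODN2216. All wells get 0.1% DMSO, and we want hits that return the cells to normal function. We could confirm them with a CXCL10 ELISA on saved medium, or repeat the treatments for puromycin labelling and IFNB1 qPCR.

Solvent effects are the standard concern, but your DMSO is matched across wells.

Ask instead whether each confirmation test could ever fail. A protein that is spared when synthesis collapses will look normal both before and after a rescue, so it cannot report recovery. An ELISA for such a protein would pass compounds that leave your cells crippled.

CXCL10 is one of these. It escapes the global shutdown through which G-rich DNA silences interferon without lowering its mRNA. Even restored IFN-β can mislead, since caspase inhibition can raise its mRNA enough to restore secretion while translation and viability stay impaired.

Take your second option. At about six hours, give 1 µg/ml puromycin for ten minutes, blot for it, and normalise to total protein stain. Measure IFNB1 mRNA and viability for every hit, against stimulated cells given a control oligo with thymines replacing the terminal guanines. Puromycin reports only bulk synthesis, so take the best hits to polysome gradients at eight hours and check whether IFNB1 returns to the heavy fractions.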